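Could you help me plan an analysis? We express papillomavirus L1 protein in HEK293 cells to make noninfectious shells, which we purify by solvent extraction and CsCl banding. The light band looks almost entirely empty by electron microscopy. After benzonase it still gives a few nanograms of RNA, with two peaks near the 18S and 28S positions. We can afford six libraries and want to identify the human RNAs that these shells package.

Spend three libraries on independent shell preparations and three on mock-transfected cells purified alongside them. Match cell numbers, withdraw each mock at exactly the light band's height, however blank it looks, and keep all later handling identical. Cellular RNA can survive solvent, CsCl and benzonase without any capsid, so your peaks do not establish trapped ribosomes. Use edgeR to compare shell with mock counts per million, initially keeping ratios of at least eight with adjusted p below 0.01. Those transcripts are your candidate cargo. Even abundant rRNA must pass that test.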